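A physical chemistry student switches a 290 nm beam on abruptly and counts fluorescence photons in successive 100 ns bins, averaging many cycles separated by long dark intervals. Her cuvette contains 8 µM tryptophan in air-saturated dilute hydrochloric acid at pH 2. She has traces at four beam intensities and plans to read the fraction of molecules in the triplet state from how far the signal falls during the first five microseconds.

**1. Will the fall give her the triplet fraction?**

No, it will be too small and may be absent. In unbuffered acid, tryptophan brightens between roughly 0.5 and 10 µs after illumination begins, offsetting the triplet relaxation at 1–3 µs. The probable reason is that excited cations lose a proton and linger as more fluorescent zwitterions. Because this happens in the solution, finer time bins cannot remove it.

**2. What should she change?**

She should dissolve 0.477 g of HEPES, add the tryptophan, adjust to pH 2 with HCl and dilute to 50 mL. Although this 40 mM HEPES is far outside its normal pH range, it evidently shortens proton equilibration from about a microsecond to tens of nanoseconds, leaving negligible brightening. Tris at 40 mM is an alternative, with support only at lower intensities.

**3. How will she know that she has added enough?**

She should compare concentrations from 0 to 40 mM under her strongest beam. The traces must stop changing shape as well as stop rising, because a net decline can conceal some brightening.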